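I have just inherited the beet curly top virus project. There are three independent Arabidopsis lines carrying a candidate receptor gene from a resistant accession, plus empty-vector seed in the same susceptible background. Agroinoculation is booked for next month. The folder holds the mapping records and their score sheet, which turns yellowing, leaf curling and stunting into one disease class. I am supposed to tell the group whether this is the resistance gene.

A quick pass with that sheet could have me rejecting the right gene. Alone, it may supply only part of the donor's protection. A plant could stay green and carry a tenth of the virus, yet curl enough to land in a susceptible class.

I'll read the mapping records first. If resistant homozygotes were sicker than the donor, I should expect incomplete protection, and intermediate heterozygotes would suggest that dosage matters.

My biggest change is the sheet. Yellowing, curling and stunting each get a column: 1 absent, 2 faint, 3 clear (on at least two leaves for leaf symptoms), 4 widespread and 5 severe throughout. I won't total them or keep the highest, since either lets a stubborn symptom hide an improvement. Someone else will code the pots, and I'll judge plants beside mocks of their own line.

Ten plants per line should reveal a large effect. I'll look on days 10, 14 and 28, shifting with the controls' progress, because early differences can close and green plants can yellow later. Each symptom gets a Mann–Whitney test against empty vector, with Holm correction across lines, symptoms and dates.

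I also need viral DNA from young leaves by qPCR. Control load divided by line load gives the fold reduction, and I'll see which symptoms follow it.

I'll say yes if independent lines repeatedly show less virus and at least one reduced symptom. Whatever persists is incomplete protection, while milder disease at unchanged load suggests tolerance. If I pick the telling symptom afterwards, I must name it before the repeat.

A positive needs confirming without bacteria, perhaps by bombardment, since a receptor might just hinder Agrobacterium. A negative needs splice isoform and protein checks. The evidence for symptoms splitting comes from one gene, host and virus, so my own columns must show which responds.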